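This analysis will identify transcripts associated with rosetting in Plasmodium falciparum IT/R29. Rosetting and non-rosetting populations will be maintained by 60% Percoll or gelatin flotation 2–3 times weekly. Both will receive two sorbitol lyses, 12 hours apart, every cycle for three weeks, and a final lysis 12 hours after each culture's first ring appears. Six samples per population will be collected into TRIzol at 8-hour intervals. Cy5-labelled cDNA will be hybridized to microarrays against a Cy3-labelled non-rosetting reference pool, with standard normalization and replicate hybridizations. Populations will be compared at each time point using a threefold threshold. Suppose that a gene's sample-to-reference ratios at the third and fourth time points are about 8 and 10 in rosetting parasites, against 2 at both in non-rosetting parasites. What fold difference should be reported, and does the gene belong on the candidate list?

Because both populations are measured against the same reference pool, the reference cancels when you divide their ratios, giving 8/2 at the third time point and 10/2 at the fourth. Both samples carry Cy5, so gene-specific dye bias largely cancels too.

If this candidate later proved false despite good replicate hybridizations, I would look first at developmental stage. Many P. falciparum transcripts change severalfold across the cycle, and rehybridizing the same RNA cannot reveal that one culture was running ahead. However, you synchronize both repeatedly and time the final lysis from each culture's own first rings, so the remaining offset is probably a few hours at most. That could produce a large difference on a steep part of an expression curve, but your non-rosetting values are flat across eight hours, while the rosetting values stay high. If the rosetting culture were simply a few hours ahead, its third sample should fall between the other culture's third and fourth, near 2. If it were behind, the same would apply to its fourth sample. Timing alone would need an offset of about a full sampling interval or more, or an implausibly shaped peak. Such an offset is unlikely here and would be obvious across the other stage-regulated genes on your arrays.

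The other possibility is that repeated selection enriches a clonally variant transcript that merely travels with rosetting. That is plausible, and it limits any claim that the gene causes rosetting, but your list only asks for association.

Report about fourfold higher expression in rosetting parasites at the third time point and fivefold at the fourth. Both exceed your threefold threshold, so the gene belongs on the candidate list.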